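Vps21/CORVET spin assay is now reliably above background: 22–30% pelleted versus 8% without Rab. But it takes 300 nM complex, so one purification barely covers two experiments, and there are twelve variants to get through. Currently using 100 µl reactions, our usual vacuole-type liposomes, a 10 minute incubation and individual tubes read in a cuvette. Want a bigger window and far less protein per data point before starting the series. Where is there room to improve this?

The biggest gain is probably in the liposomes. CORVET needs loose lipid packing and about 10 mol% PI3P to tether efficiently, so the usual 1 to 2% that suits HOPS may be why you need 300 nM. Compare yours with dilinoleoyl (18:2) PC, PE, PS and PA at 37.6, 18, 4.4 and 2 mol%, plus 18% soy PI, 10% long-chain PI3P, 8% ergosterol, 1% diacylglycerol and 1% fluorescent PE. Keep the full mix, since plain PC/PE can fail even with high PI3P. The level needed may shift with your conditions, so try 5% too, making up the difference with PC.

Next, shrink to 20 µl in low-binding tubes and read 10 µl of supernatant, diluted into detergent, in a black 384-well plate. That alone saves fivefold, and reaching 100 nM would make it fifteenfold.

On the better liposomes, titrate 25, 50, 100 and 200 nM complex, and compare 10 with 30 minutes. If the signal is still weak, check GTP loading, double the Vps21 density and keep final salt near 125 to 150 mM, counting what the complex brings in. Spinning out aggregates beforehand should trim the 8% background.

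Run the variants at a concentration giving wild type about 70% of its plateau, since saturation hides partial defects, with wild type and no-Rab controls in every set. Make one lipid mix for the whole series and store it in aliquots under argon, because 18:2 chains oxidise readily. If small pellets prove hard to avoid when pipetting, switch to imaging clusters, which takes only a few microlitres.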